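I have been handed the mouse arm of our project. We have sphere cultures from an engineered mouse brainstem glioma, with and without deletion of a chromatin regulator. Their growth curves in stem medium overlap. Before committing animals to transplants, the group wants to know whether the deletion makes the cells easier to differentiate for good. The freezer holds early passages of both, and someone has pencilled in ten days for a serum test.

Ten days worries me. Both cultures will probably be flat by then, whatever the regulator does. In human H3K27M cultures, controls can pass through two to three weeks of death and then rebuild floating spheres while knockouts fail to. So my main decision is to wait four to five weeks and count what comes back.

That precedent is narrow and may not carry over to mouse cells. I'll pilot the controls to choose a counting day. If a few months bring no spheres, this readout can't answer our question.

I need vials with no serum history, as acquired resistance lingers for around ten weeks. Resistant cells will be scarce, so I'll put a million dissociated cells in each uncoated T25, using DMEM/F-12 plus 10% FBS and leaving out B27 and growth factors. Sister flasks stay in stem medium to show whether the mutant is simply unfit.

Nobody has optimized feeding. I'll replace half the medium twice a week, put the floaters back and never split. However bad the flasks look, they stay.

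I'll photograph weekly, then count ten random fields per flask across three independent experiments. Multiplying the field mean by flask area over field area gives spheres per flask.

RNA comes at baseline, day 3 and week 10. The last harvest needs separate tubes for spheres and attached cells, because attached controls might shut the regulator off and dilute the contrast. I'll check its protein, Olig1 and Fn1.

Between weeks eight and ten, I'll also replate each fraction into both media and track viability and spheres for a month. That tells me whether flat cells can recover.

If the genotypes differ, I'll add back a copy that the guide cannot cut, accepting that rescue may be incomplete. I'll also retest 10 to 20 cultures grown from one to three cells apiece. Regrowth in almost every control would argue against a rare pre-existing subclone.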